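Even a hundredfold excess of a weak, greasy drug may fail to keep its light-activated analogue off a real binding site, possibly because both fit together. A rule accepting only sites that the drug protects leaves that one off the map.

Similarly, tiny proton currents in fragile immune cells are distorted by electrical leak, so criteria designed for large currents would probably discard many sound recordings. Each standard loses the cases least like its model.

Exercise.

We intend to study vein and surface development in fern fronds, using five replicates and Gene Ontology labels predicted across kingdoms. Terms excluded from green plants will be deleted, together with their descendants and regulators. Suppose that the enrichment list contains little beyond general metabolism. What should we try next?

Solution. Examine what was rejected before collecting more fronds. The standard here is freedom from forbidden relatives, and the unprotected site or faint current corresponds to a plant term attached to an animal one. Vein and surface functions may have been removed before testing.

Such deletion loses real plant biology: regulation of vasculature development is curated in plants although its target has been restricted to vertebrates. Rebuild upward from experimental annotations across green plants, adding plant-only terms and ancestors. Assess conflicts one at a time. Convert outside predictions to their most specific allowed ancestors, add known fern functions that nobody has annotated, and rerun the test to see whether developmental terms emerge.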